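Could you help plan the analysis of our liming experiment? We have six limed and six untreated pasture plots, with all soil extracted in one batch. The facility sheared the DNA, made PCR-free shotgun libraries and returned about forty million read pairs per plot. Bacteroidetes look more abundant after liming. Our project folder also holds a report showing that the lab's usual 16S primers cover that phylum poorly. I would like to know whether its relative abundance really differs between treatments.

You can use a standard metagenomic comparison. A coverage report needs experimental checking when the reads come from amplifying a mixed community with those primers. Templates then compete, and even a poorly matched phylum can gain share by amplifying better than average. Your libraries were made from sheared DNA without PCR, so the 16S primers never touched them. The report has no bearing on these reads, and there is no primer effect to validate by qPCR.

First, trim adapters and low-quality bases, and confirm that read quality is similar between treatments.

Next, classify all twelve libraries with the same software, settings and database. Record the unclassified fraction for each, since it is often large in soil.

Then calculate the Bacteroidetes share of classified bacterial reads in each plot. Compare the logit-transformed shares with a linear model, using plots as replicates and including blocks if your layout had them.

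Finally, report the treatment effect and its confidence interval as a change in relative abundance. If you test other phyla too, adjust for multiple comparisons.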